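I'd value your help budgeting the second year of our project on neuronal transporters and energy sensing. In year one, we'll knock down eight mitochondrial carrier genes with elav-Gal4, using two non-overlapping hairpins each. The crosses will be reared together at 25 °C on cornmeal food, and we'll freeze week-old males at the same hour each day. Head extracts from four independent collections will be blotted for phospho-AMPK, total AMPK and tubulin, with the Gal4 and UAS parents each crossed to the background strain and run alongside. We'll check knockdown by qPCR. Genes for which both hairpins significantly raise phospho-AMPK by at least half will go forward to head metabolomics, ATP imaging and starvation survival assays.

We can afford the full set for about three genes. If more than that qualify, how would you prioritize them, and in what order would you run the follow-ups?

Before ranking anything, I would ask what your knockdown flies have that neither parental control has. They lose a carrier, but they also express a hairpin, and both hairpins for each gene share that difference. This suggests a control, although it cannot tell you whether the effect matters. That had to be measured experimentally: pan-neuronal hairpins can raise head phospho-AMPK roughly two- to threefold even without a fly target. The evidence is limited, and the size may differ relative to total AMPK, but irrelevant genes could clear your threshold despite good qPCR results.

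Add elav-Gal4 driving a matched GFP or luciferase hairpin to year one, on the same gels. Its signal relative to the driver-only flies will reveal the artifact. Advance only genes whose two hairpins both clearly exceed that new baseline, and rank them by the weaker one. For up to three, run the cheap starvation assays while building sensor stocks, then image ATP and finish with metabolomics, carrying the control hairpin throughout.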